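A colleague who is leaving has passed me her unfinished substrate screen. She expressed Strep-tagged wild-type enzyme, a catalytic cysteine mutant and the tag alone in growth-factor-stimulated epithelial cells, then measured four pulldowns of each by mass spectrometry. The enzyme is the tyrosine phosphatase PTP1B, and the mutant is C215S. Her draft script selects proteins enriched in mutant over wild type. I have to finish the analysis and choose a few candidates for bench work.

Before trusting her filter, I want to consider whether the dead enzyme could bind substrates worse than the live one. That is a concern with Cys-to-Ala deubiquitylases, where free ubiquitin probably can plug the active site and leave a substrate visible only in the wild-type pulldown.

That mechanism needs an active site that binds ubiquitin. PTP1B recognises phosphotyrosine, so the cause is absent here. C215S is also a well-established trap, which binds phosphorylated substrates without dephosphorylating them. Her comparison is the right one, and I'll use it as planned.

I'll remove background using the tag-only samples, normalise each protein to the amount of bait recovered, and calculate log2(mutant/wild type). My starting cutoff will be a value of at least 1 at a 5% false discovery rate. Proteins found consistently with C215S and never with wild type belong on the shortlist too.

For the strongest hits, I'll confirm the interaction by immunoprecipitation and then check whether recombinant PTP1B lowers their phosphotyrosine signal.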